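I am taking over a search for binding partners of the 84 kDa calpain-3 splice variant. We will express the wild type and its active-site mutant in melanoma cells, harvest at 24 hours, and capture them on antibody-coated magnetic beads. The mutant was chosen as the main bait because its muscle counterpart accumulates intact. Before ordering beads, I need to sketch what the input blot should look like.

My first sketch would have a shredded wild type beside one heavy mutant band. But that carries a result across a change of both protein and host, and it assumes that the protein is its own only attacker. Disarming an enzyme does not armour it. This mutant keeps every site that a melanoma protease might recognise, so I would be overestimating its yield and could assign partners to the whole protein that really bind a piece.

The mutation subtracts only self-cleavage, which seems to account for much less here than in muscle. I will draw substantial, roughly equal 84 kDa bands in both lanes, with matching fragments and a prominent one near 60 kDa, equal or somewhat lighter in the mutant. Other proteases probably make them, though the evidence is thin. Similar lanes will not mean a failed mutation, since essentially only the wild type causes detachment despite the resemblance. I will order beads for equal amounts of bait, blot inputs beside empty vector and directly denatured samples, and check the captured material before calling either bait intact.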